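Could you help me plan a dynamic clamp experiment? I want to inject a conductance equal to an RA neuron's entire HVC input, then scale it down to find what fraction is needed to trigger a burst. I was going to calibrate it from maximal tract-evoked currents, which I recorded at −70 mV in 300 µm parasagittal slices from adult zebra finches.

A maximal evoked current includes only axons that survived slicing. HVC fibers can exit a parasagittal slice although both nuclei are similarly lateral, so your conductance may be too small and your required fraction too large.

Before calibrating, recut with the hemisphere's medial surface on an incline of about 26°, dorsal side down. That figure is provisional, so slice each pilot bird's other half flat. Adopt the plane yielding greater maximal currents at comparable single-fiber amplitudes, and treat the resulting conductance as a minimum.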